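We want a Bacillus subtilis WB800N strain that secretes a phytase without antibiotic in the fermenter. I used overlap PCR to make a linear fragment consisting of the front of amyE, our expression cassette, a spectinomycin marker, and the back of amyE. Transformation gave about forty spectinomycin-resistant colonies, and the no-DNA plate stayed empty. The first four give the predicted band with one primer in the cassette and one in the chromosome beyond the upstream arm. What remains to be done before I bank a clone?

You only need to finish the ordinary checks for an amyE insertion.

WB800N does cause trouble when the aim is to maintain a replicating shuttle vector. Its chromosome contains pBR322-derived sequence at ispA, including bla, the ColE1 origin, and an interrupted cat. These can give backbone PCR bands and capture a matching vector, so resistant colonies may lack free plasmid. You, however, supplied a linear fragment designed to integrate at amyE, with none of that backbone. Chromosomal insertion is your goal, and your junction band is good evidence of it. There is no free plasmid to look for and no reason to change hosts.

1. Restreak the four candidates on spectinomycin and work from isolated colonies. Grow the parent without spectinomycin for comparison.
2. Repeat the upstream junction PCR and add the downstream one, again placing the chromosomal primer beyond the homology arm. Both products should appear in the candidates and be absent from the parent.
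3. Amplify across the whole locus with the two outside primers, allowing enough extension time for the insertion. Expect the size predicted for the replacement and no parental band.
4. Patch onto starch agar, grow overnight, and flood with iodine, keeping a separate master plate. The parent should produce a clear halo, while clones with disrupted amyE should lack one.
5. Sequence the product spanning the locus, because overlap PCR can introduce mutations into the promoter or coding region.
6. Freeze two independent correct clones in glycerol at −80 °C.
7. Grow small cultures without antibiotic and measure phytase activity in the supernatant. Use the parent to establish background activity.

A clone with both junctions, the right sequence, and activity above that background is ready for a fermenter run. A double-crossover insertion is normally stable without selection, which suits your process.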